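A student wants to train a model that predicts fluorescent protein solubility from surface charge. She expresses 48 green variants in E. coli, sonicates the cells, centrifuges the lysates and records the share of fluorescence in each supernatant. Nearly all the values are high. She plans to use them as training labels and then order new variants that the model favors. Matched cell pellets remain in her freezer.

**1. Are her labels ready for training?**

No. Aggregates can be brightly fluorescent, and sonication can shift them into the supernatant. Her model could therefore learn to favor aggregating proteins, or miss a real effect of charge.

**2. How should she obtain better labels?**

She should replace sonication with mild detergent extraction. She rocks the spare cells in B-PER, at 4 mL per gram, for 15 minutes at room temperature, then centrifuges for 10 minutes at over 20,000 × g. After resuspending each pellet to the supernatant volume, she measures both fractions within the linear range and subtracts empty-vector background. Each label is S/(S + P), where S is supernatant fluorescence and P is pellet fluorescence.

**3. What should she verify before ordering new variants?**

The preference for detergent comes from practical experience, findings differ between labs, and the size of the bias is unknown. She should therefore treat several split cultures both ways, including mEGFP. If that control is fully released by both treatments, a variant released only by sonication is a suspected aggregator. High scores still do not establish that a protein is monomeric.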